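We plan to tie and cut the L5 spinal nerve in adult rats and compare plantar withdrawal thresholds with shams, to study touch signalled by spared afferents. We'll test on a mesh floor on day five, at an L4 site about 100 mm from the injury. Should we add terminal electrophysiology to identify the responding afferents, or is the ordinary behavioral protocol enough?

You're inferring who carries a signal from who was disconnected, which fails if the disconnected party has come back. That can happen here: L5 axons can detour around the ligature and reach the paw at three to four weeks, after which responses may have mixed origins.

But they need time to make the journey. Even at an upper rate of 4 mm/day, five days buys only 20 mm of your 100. No regrowing L5 axon will be near the skin that you touch, so the afferents detecting the filament must be spared ones.

The ordinary protocol is enough. Habituate the rats, test the same site each time, and compare with your shams.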